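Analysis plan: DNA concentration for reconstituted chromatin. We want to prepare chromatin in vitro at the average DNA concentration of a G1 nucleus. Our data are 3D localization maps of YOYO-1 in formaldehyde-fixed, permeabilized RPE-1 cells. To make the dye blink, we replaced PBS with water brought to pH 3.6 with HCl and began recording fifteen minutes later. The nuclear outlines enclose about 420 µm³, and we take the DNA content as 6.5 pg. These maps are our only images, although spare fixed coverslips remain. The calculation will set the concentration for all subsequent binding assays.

Dividing 6.5 pg by 420 µm³ gives about 15 mg/ml, but that describes an acid-contracted nucleus. Despite fixation, a sudden move to pH 3.6 removes roughly 40% of nuclear volume within ten minutes, even in water, where swelling might be expected.

1. We will provisionally estimate the PBS volume as V = imaged volume/0.6, or 700 µm³. This gives about 9 mg/ml, so the uncorrected target would be about 1.7 times too high. The factor rests on a small sample of one human line and needs checking in ours.

2. We will measure that factor on spare coverslips, taking 3D confocal stacks of the same nuclei in PBS and after the original acid exchange.

3. We will collect new maps with slow acidification, which distorts much less and improves localization data. Fixed, permeabilized, RNase-treated cells will receive 12 nM YOYO-1 for 45–60 minutes. After washing, we will seal them in fresh PBS containing 10% glucose, 0.5 mg/ml glucose oxidase and 40 µg/ml catalase. Old mixture is already acidic and will be discarded.

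4. We will follow pH in a parallel preparation for three to five hours as gluconic acid brings it toward 3.7. Recording at 1–2 kW/cm² near 490 nm will start when fluorescence is about 20% of its initial value and flashes are isolated.

5. We will test preservation in cells given a 12-minute EdU pulse, with a spectrally separate dye attached after fixation. Paired confocal stacks will provide volumes, focus counts and nearest-neighbor centroid distances. Expect about 10% fewer detected foci, which slightly inflates spacing. This check cannot certify the finest structure.

6. We will calculate the final concentration from measured volumes, state the buffer used, and note that it describes fixed cells. The 0.6 factor will never be applied to slowly acidified or neutral samples.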